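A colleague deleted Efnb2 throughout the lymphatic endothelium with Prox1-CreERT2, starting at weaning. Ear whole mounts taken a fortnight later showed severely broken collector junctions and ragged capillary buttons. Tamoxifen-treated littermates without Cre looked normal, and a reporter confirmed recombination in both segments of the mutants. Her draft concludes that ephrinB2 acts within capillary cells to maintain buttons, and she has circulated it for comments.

The images support a capillary phenotype, but they do not locate the requirement for the gene. Capillaries depend on the collectors they drain into. Two weeks can be enough for collector disruption to disorder buttons in genetically intact capillaries, even in unchallenged skin. Her result could therefore appear whether or not capillary cells need ephrinB2.

She should repeat the schedule with Pdgfb-CreERT2, confirming by reporter that it reaches ear collectors and spares lymphatic capillaries. She should then compare button length, spacing and orientation with treated littermates, counting each mouse once.

If the spared capillaries are abnormal, an indirect route could explain her original finding. Earlier harvests would show whether collectors fail first, and a tracer would test drainage, since impaired flow remains an unproven cause. If buttons stay normal despite equally severe collector damage, that route becomes less likely.

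A local role remains possible, but claiming it requires sparse or capillary-restricted deletion with healthy collectors. For now, she should write that pan-lymphatic deletion disrupts junctions in both segments.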